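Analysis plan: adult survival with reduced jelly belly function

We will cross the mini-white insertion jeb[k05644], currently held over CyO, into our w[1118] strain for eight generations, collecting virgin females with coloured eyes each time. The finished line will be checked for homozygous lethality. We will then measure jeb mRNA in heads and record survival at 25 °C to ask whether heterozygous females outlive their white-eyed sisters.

Every eye shade that appears among age-matched females will found its own line. After they breed, founders will be tested by PCR across the transposon–jeb junction. We will backcross positives until one shade remains, then retest.

This stock can release a second insertion: orange flies carry the jeb allele, while red flies can lack it. Both insertions are homozygous lethal, so lethality cannot identify ours. Nor will altered expression suffice, since the wrong line can have raised jeb mRNA and true heterozygotes lose only about a quarter. Paler is not necessarily correct in other stocks.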